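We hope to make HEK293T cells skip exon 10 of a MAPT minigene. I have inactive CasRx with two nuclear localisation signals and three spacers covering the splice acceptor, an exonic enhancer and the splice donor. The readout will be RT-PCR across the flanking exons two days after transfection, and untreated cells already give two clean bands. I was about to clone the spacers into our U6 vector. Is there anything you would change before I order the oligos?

The usual first choice is U6 guides with nuclear CasRx, and that is right for your experiment. U6 guides stay mostly in the nucleus, which becomes a problem when Cas13 must work in the cytoplasm, for example to block translation. That calls for exported guides from a U1 cassette. Your target is pre-mRNA being spliced, and your protein carries nuclear localisation signals, so guide, protein and target already share a compartment.

Order the oligos, clone each spacer after the direct repeat, and compare the fraction of skipped transcript with that from a non-targeting U6 guide.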